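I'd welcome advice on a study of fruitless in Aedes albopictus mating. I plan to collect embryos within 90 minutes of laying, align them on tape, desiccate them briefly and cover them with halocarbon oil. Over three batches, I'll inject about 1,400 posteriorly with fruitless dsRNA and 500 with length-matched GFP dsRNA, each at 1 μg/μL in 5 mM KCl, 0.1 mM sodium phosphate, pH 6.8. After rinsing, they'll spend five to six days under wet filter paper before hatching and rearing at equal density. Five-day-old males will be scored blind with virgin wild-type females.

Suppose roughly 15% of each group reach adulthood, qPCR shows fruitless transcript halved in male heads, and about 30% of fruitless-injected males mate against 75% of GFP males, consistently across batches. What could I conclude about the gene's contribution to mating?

You could reasonably conclude that normal fruitless expression is needed for full male mating success. Assuming equal sex ratios, you would have roughly 105 knockdown and 37 control males, ample to distinguish 30% from 75%. The GFP group shares the injection injury and dsRNA exposure, survival is similar, and scoring is blind.

I would ordinarily wonder whether embryonic dsRNA could still matter weeks later, but your head qPCR shows that the transcript is reduced when measured in the males themselves. The remaining mating is compatible with partial knockdown. Because treatment starts in the embryo, the gene's contribution could lie in building the mating circuitry, operating it in adults, or both.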